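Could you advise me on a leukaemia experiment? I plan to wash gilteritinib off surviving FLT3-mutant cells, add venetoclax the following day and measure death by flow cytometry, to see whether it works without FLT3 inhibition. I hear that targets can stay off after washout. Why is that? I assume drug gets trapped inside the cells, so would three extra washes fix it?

The effect is real in ALK1903 lung cancer persisters, where ALK phosphorylation is low a day after alectinib withdrawal and recovers by about two weeks. The reason is unknown. Retained drug is possible, but so is a cell state that washing wouldn't change.

For your cells, blot phosphorylated and total FLT3 from vehicle cultures when venetoclax goes in, alongside untreated parental cells and survivors still receiving gilteritinib. Near-parental phosphorylation lets you write "without concurrent FLT3 inhibition". If it is low, repeat the blot at staining and write "in gilteritinib-free medium, with FLT3 phosphorylation still low at dosing".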